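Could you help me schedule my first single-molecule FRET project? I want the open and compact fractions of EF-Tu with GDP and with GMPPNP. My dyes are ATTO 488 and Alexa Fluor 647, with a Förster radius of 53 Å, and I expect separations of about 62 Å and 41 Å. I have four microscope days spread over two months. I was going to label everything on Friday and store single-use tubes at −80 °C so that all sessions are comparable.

Replace Friday's large reaction with four small ones, each just before a microscope day and ideally from recently purified protein. Hold the working sample on ice, away from light, and freeze only spares.

Your distances show why. Using E = 1/[1 + (R/R₀)⁶], you should see peaks near 0.28 and 0.82. Thawing can add a spurious population at 0.9–1 that blends into the second peak. It comes and goes unpredictably, even with flash-freezing in 25% glycerol, so identical tubes do not guarantee comparable sessions. This is a practical observation with no established cause.

On day one, collect never-frozen replicates with both nucleotides. Always incubate 0.5–1 µM protein with 10 mM nucleotide at 37 °C for two hours, then dilute to 50–100 pM with 1 mM nucleotide and 0.1 mg/mL BSA.

Run GDP first on later days and for every spare you thaw. If the share of doubly labeled molecules above 0.9 has risen by more than your fresh replicates differ, label again. Check that GMPPNP still favors compaction, and collect at least three measurements across two purifications.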